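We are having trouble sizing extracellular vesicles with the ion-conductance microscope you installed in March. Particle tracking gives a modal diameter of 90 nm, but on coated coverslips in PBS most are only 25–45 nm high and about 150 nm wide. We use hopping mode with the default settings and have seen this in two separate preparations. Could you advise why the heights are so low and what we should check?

The most likely explanation is that the vesicles flatten on the coating, while the pipette makes them look wider. Your numbers fit this well: a dome 35 nm high and 150 nm wide has about the volume of an 86 nm sphere. That agreement is partly approximate, because broadening inflates the volume and particle tracking misses small vesicles, but nothing here suggests an instrument fault.

The second possibility is that the default settings underestimate height. A large current drop setpoint or fast approach can press on soft vesicles, and coarse pixels can miss their tops. Third, a pipette with an opening comparable to the vesicle blurs it, lowering the apparent height as well as adding width.

The quickest check is to rescan the same few vesicles at setpoints of about 1%, 0.5% and 0.3%, as noise permits, with a slower approach, 10 nm pixels and a hop height of at least 200 nm. If the heights rise, keep the gentlest stable settings. Then image 100 nm polystyrene or silica beads with the same pipette. If these also read low, try a finer pipette, ideally with a 30 to 50 nm opening, and send us the raw scans if that fails so we can check the z calibration.

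If the beads read correctly and the vesicle heights barely change, adhesion is the likely cause. Try a tenfold more dilute coating if you use polylysine, or capture the vesicles with antibodies against CD9, CD63 or CD81, bearing in mind that this selects a subpopulation. Image promptly and never let the coverslip dry. Also scan a coated blank, since coating aggregates can resemble small vesicles.

For routine sizing, report the diameter of a sphere of equal volume for at least 100 vesicles, alongside their heights. If you need undeformed diameters, cryo-EM on one preparation is the best cross-check.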